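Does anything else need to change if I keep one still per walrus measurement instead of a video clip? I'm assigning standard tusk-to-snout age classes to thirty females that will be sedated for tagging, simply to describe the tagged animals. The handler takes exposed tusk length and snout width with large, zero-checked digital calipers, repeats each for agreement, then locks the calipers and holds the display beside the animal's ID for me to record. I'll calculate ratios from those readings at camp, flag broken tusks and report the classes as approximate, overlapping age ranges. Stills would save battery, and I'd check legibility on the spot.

The measurement here is made by the calipers on the animal, and the camera only has to preserve a number. If the ratios were being taken from the image, I would care about head angle, perspective and having several frames to choose from. None of those affects digits on a display, so a legible still holds the same reading as a clip.

Could video catch a value drifting as the handler moves away from the walrus? The calipers are locked before they are shown, so there is no settling period to capture. A clip might also document jaw placement, but the handler already checks zero and repeats each measurement for agreement, which addresses a slip while it can still be corrected. Footage of a locked display would add nothing to that.

Glare, blur or a wet lens could spoil a single frame where a clip might offer a readable one. That is the real advantage of video, and checking legibility on the spot removes it, since a bad picture can be retaken in seconds. The ID is in the frame, so readings cannot become detached from their animals at camp. Each female contributes just two dimensions, recorded in sequence by someone standing there, which makes for very little bookkeeping.

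The remaining uncertainty is biological. Tusks wear and break, and females of the same age differ in their proportions, so an animal near a boundary could fall into either neighbouring class. Video would resolve none of this. Flagging broken tusks and reporting approximate, overlapping ranges suits the purpose of describing thirty tagged animals, where no fine distinction in age is being tested. Meanwhile, battery saved in the cold is a practical gain, and taking stills should add no time under sedation.

I would switch to stills and leave the rest of the procedure as it is.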